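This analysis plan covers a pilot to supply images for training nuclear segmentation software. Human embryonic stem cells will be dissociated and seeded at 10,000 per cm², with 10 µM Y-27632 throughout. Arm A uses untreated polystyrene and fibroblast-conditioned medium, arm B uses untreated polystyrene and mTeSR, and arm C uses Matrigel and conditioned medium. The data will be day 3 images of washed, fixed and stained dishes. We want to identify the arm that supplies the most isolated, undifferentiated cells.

We will analyze each surface and medium pairing separately. Although untreated plastic seems nonadhesive, arm A should yield attached, separate, self-renewing cells, because ROCK inhibition weakens myosin II-dependent junctions and permits attachment in conditioned medium. Arm B should fail to attach, and arm C should retain colonies. Pooling by plastic or dose would hide these differences.

Because supporting evidence is narrow, we will count attached cells and calculate the fraction of Oct3/4-positive cells with linear E-cadherin at shared borders. We will select the arm combining good attachment with a low fraction.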